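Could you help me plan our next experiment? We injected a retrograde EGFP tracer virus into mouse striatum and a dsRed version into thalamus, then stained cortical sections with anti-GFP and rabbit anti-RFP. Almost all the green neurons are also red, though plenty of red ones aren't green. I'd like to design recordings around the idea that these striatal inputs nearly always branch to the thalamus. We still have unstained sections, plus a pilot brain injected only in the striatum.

Hold off on the recordings until you have stained that EGFP-only pilot brain with both antibodies under identical conditions. At least one rabbit anti-RFP recognizes EGFP in culture, although how strongly this happens in sections is uncertain. It would mimic branching and still leave your red-only neurons as they are.

If pilot neurons look red, drop the anti-RFP to confirm the source, then switch antibodies, recheck and recount. Also examine native dsRed in spare sections without anti-RFP, remembering that faint neurons may escape detection. Base your recordings on the overlap that survives.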